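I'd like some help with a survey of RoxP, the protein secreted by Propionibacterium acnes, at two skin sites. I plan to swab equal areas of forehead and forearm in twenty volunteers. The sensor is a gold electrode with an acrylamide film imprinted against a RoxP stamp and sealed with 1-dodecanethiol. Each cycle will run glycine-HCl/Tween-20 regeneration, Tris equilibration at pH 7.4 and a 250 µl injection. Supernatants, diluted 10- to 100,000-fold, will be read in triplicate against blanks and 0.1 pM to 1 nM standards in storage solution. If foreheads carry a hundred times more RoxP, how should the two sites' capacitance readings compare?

I start with what binding does to this electrode. Protein occupying the imprinted cavities displaces water and ions and thickens the insulating layer, so capacitance falls. Over a range such as 0.1 pM to 1 nM, I would expect the fall to be roughly linear in the logarithm of concentration, although the standards will establish the actual shape.

Could other swab material produce that fall? Skin proteins and sebum may greatly exceed RoxP, and foreheads carry more sebum, so fouling could point in the same direction as the expected result. To overturn the comparison, though, it would have to rival specific binding at the dilutions actually used. The imprint favours RoxP, the thiol seals exposed gold, regeneration limits accumulation, and picomolar sensitivity allows heavy dilution. I would distrust the tenfold dilutions most, but expect background to be much smaller further down the series. Agreement between dilution-corrected concentrations and recovery of a RoxP spike would check for interference, while a non-imprinted electrode would test nonspecific binding directly.

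I also wonder about the standards being in storage solution, since ionic strength affects capacitance. A mismatch could bias absolute concentrations, but it should largely cancel between sites read at similar concentrations after heavy dilution. Using the same diluent for samples, standards and blanks removes most of that concern.

So I expect forehead samples to give a larger capacitance drop, meaning a lower final capacitance, than forearm samples at the same dilution. Where both are in range, the gap should equal two decades on the calibration curve, roughly half the response span between the lowest and highest standards, rather than a hundredfold larger signal. A forehead sample diluted 10,000-fold should read like its forearm partner diluted 100-fold. The readings may converge at saturation or near the blank, so I would calculate each volunteer's ratio from in-range dilutions, which should recover about a hundredfold difference.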